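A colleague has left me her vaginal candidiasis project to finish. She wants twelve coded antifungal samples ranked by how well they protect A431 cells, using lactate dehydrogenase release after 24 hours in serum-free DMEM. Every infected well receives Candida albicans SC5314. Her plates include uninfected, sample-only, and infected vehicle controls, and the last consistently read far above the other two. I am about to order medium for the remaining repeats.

I'll order the same DMEM and keep her protocol. The medium would worry me if I were comparing clinical vaginal isolates, which often filament poorly in it and need RPMI-1640 to reveal their damage. Here the only fungus is SC5314, the reference strain that forms hyphae and injures cells in DMEM, and the vehicle wells show plenty of damage to prevent. I'll calculate remaining damage as 100 × (treated infection − uninfected)/(vehicle infection − uninfected) on each plate, then rank the samples across independent repeats.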